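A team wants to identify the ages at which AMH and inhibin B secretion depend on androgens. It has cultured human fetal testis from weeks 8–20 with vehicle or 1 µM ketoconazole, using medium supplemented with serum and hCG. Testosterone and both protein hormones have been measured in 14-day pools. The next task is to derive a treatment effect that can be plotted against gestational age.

The hCG in both arms matters, because an age curve is informative only if treatment lowered androgens.

With equal collection volumes, pooled concentration is total secretion divided by total volume. Volume therefore cancels in the treated-to-vehicle ratio R for each fetus, giving percentage suppression S = 100 × (1 − R).

As a simplified model, let ketoconazole leave a fraction f of basal output. Let hCG multiply vehicle output by a and inhibited output by b. Then R = fb/a. Stimulation cancels only if a equals b. If controls approach a ceiling while inhibited tissue catches up, S shrinks towards zero. Omitting hCG sets both multipliers to one and recovers R = f.

The team should therefore culture without hCG, keeping 1 IU/mL as a separate response check. Fourteen-day pools contain enough testosterone even in the second trimester. This mechanism is unproven and laboratory results conflict, so compare S with and without hCG.

Only then plot the protein hormone ratios alongside S. Expect roughly half as much suppression in older tissue, where unchanged AMH cannot by itself establish insensitivity.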